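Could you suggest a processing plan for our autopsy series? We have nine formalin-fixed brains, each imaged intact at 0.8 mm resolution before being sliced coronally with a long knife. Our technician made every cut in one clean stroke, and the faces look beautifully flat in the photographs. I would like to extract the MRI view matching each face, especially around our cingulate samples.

Even a clean stroke can meet two MRI depths, since the hemispheres probably slip lengthwise as the fissure gapes or narrows. One smooth fit would then misplace your cingulate samples.

Align each photograph twice, using a 3D mask of one hemisphere each time. End both runs by optimizing sparse in-plane and depth displacements jointly, permitting 7 mm or more in depth. Merge them as T = wT_left + (1 − w)T_right, with w fading from one to zero across the midline. This merging has only been judged by eye, so verify it against independent landmarks.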